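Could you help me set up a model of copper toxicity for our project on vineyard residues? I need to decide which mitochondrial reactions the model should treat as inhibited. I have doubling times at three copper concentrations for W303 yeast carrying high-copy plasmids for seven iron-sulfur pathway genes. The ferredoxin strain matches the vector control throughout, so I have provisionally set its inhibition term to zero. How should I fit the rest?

Such doubling times reflect whether extra protein relieves a bottleneck in that particular host. W303 has functional Hap1 and may have enough reserve to make additional ferredoxin redundant, so your zero is premature.

Before fitting, repeat the plasmid comparisons in Hap1-defective BY4741, where ferredoxin protection shows. Avoid antioxidant mutants, which can erase or flip the effect. In W303, test weakened alleles at copper levels that scarcely slow the parent. Keep inhibition terms open for candidates responding in either test, pending direct damage measurements. Evidence for this host dependence covers only ferredoxin, so compare backgrounds for every gene.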